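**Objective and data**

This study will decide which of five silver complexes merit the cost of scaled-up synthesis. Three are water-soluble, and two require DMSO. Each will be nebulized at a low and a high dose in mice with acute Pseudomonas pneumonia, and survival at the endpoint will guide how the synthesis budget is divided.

**Groups.** The three soluble complexes will be given in sterile water. The others will share the lowest DMSO percentage that dissolves their top doses. Each vehicle will have a concurrent infected sham. We will avoid a universal solvent because soluble silver complexes such as SCC1 and SCC22 lose most of their high-dose benefit in 10% DMSO relative to water, probably in large part through an interaction with the solvent. Such a loss could direct the budget to the wrong candidate.

**Estimates.** Benefit will be treated survival minus matching sham survival, in percentage points with a confidence interval, at each dose. Doses will not be pooled, since pooling would conceal a decline.

**Comparisons.** We will produce one ranking per vehicle. Sham subtraction cannot remove an interaction between vehicle and dose, so the rankings will not be merged. A DMSO candidate whose benefit declines will undergo airway cell toxicity testing and an attempt at DMSO-free formulation before rejection.

**Decision.** Synthesis funds will go to the leading candidate in each vehicle that clearly outperforms its own sham.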